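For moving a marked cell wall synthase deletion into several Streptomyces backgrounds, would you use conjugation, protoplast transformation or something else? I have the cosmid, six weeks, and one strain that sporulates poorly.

I'd use conjugation from E. coli ET12567/pUZ8002. It avoids methyl-specific restriction, works with mycelium and spares you optimizing protoplast regeneration for each strain, which a wall mutant may do badly anyway.

1. In week one, confirm that the cosmid carries oriT, and check each strain's antibiotic sensitivity. The flanks must be nearly identical to the recipient's, so divergent species need their own constructs.
2. In week two, mate washed donors with about 10⁸ spores, heat shocked at 50°C for 10 minutes, on SFM with 10 mM magnesium chloride. For the poor sporulator, use young, fragmented mycelium without heat shock, at several donor ratios. Include an integrating vector as a transfer control.
3. After 16 to 20 hours at 30°C, overlay each plate with 0.5 mg nalidixic acid and your antibiotic, typically 1.25 mg apramycin.
4. In weeks three and four, screen for colonies that keep the deletion marker but lose backbone resistance, usually kanamycin. Restreak single crossovers without kanamycin, fragmenting the poor sporulator to separate genotypes. Given your deadline, restreak and screen in parallel on LPMA (20% sucrose), moving confirmed mutants promptly to routine agar. A wall mutant with a backup enzyme can need this medium for recovery yet grow normally without it afterwards. This applies to murG in Kitasatospora viridifaciens but is uncertain for your strains.
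5. Use the remaining time to confirm both junctions and gene loss by PCR in two independent isolates.

If even the control won't transfer, try protoplasts with unmethylated, alkali-denatured cosmid. If you get only single crossovers on both media, the gene may be essential in that background, so start building a complementing plasmid now.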